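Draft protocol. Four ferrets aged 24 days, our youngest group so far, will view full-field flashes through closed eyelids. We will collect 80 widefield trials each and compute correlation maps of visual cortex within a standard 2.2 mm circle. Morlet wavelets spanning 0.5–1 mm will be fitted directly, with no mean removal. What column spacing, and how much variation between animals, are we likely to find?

Comments. This takes a measurement designed for repeating patterns into material where repetition is unconfirmed. Choosing the highest score among candidate periods doesn't test whether any period is present. With little structure inside a field, the shape of the field may settle the choice.

Flashes may engage the entire circle at this age, leaving a disc of high correlation whose rim probably favours the longer wavelets. In that case, expect values in the upper part of the range and very little variation, since all four discs are alike. This would pass for evidence of precise, coarse columns early in development.

Real columns could give similar figures, but the fit can produce them from a blank disc, so the protocol must include one.

1. Check for recurring patches, and for correlation that falls and then recovers with distance.
2. Set each animal's circle to a constant correlation and apply the same wavelets.
3. Compare measured and blank wavelengths in a paired test, giving both values and the interval for their difference.
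4. Without patches and separation from the blank, report spacing as unestablished for these evoked responses.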